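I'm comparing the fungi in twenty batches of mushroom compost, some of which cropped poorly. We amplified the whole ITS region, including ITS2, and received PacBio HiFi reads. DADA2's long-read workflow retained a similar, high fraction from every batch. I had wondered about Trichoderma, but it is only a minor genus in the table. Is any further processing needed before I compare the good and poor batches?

A rushed report would treat these read percentages as shares of fungal biomass. ITS copy number and amplification efficiency differ among fungi, so describe them as relative read abundances. The processing itself sounds appropriate.

A low Trichoderma figure does deserve suspicion in paired-end Illumina ITS2 data. There, its reads can degrade midway and be lost during filtering or merging unless they are first trimmed with a sliding window. Your reads are HiFi, however. Each is a consensus of repeated passes around one molecule, with no cycle-by-cycle decay and no mate to merge. Window trimming would only risk shortening complete sequences, and your even retention gives no hint of selective loss.

Carry on with the table you have. Confirm that chimeras were removed, review the blanks, and divide each genus count by its batch total. Calculate Bray-Curtis dissimilarities and compare good and poor batches by PERMANOVA, checking dispersion alongside it. You can report Trichoderma as a small part of the reads from the compost you sampled.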